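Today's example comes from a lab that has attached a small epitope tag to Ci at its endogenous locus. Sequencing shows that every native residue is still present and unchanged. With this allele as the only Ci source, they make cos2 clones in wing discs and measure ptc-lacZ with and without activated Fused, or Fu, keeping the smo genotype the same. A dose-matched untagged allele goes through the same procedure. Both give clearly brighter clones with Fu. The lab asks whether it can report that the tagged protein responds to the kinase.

Yes, it can, and let us see why. When does a cos2 background mislead you? It does so when the variant has lost a cluster of Fu sites, through deletion or alanine substitution. Fu then tends to leave activity unchanged or lower it, even if that same variant responds well with Cos2 present.

So go through the sites, including S218, S286/T294, S1230 and S1382. The sequencing tells you that they are all there. Fu strongly stimulates intact Ci without Cos2, roughly doubling the reporter, so the rise is just what you should expect, and you can take it at face value.

Now do the ordinary analysis. Divide each clone's intensity by the border intensity of wild-type discs from the same experiment. For each allele, subtract the mean without Fu from the mean with Fu, and test that difference two-sided. The untagged allele's rise confirms that the kinase works in these clones. If you also want to say that the two responses are similar in size, compare them directly and score anterior Engrailed, because ptc-lacZ can saturate.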